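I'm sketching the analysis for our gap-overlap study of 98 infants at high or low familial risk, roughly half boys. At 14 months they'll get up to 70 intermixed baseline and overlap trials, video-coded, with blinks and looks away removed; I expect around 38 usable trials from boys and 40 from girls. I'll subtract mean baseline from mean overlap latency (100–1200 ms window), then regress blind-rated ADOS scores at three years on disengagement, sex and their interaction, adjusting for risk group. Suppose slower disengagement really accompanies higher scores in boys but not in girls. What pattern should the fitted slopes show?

Let's write down the two lines we are fitting. With girls as the reference, their slope is the disengagement coefficient, and the boys' slope is that coefficient plus the interaction. We then ask whether the measurement could bend either line enough to change the pattern.

The boys give us slightly fewer trials, so we should check that first. Averaging fewer trials makes a mean noisier without systematically raising or lowering it. With about 19 trials per condition against 20, the boys' standard error is larger by the square root of 40/38, or under 3 percent. If reliability were roughly 0.70 in girls, it would be about 0.69 in boys. Both slopes would be flattened by almost the same proportion, and the noise could not create a slope in girls where none exists. We would need a far larger imbalance to hide the sex difference.

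Which trials go missing could matter more than how many. Our 1200 ms ceiling drops the stickiest overlap trials, so it may compress the scores of the slowest infants. To erase the association, though, it would have to scramble their ranking, and infants who often exceed the ceiling will generally be slow on their retained trials too. Typical latencies are a few hundred milliseconds, well inside the window, so we expect only modest distortion. Counting failures to disengage would let us check this.

We should therefore see a positive slope in boys, a slope near zero in girls, and a positive disengagement-by-sex interaction when boys are coded as 1. The difference of two trials won't materially affect that pattern. With about 49 infants per sex, the interaction will have a wide interval and may miss significance even though it is real, so we should report its estimate and interval alongside both slopes.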